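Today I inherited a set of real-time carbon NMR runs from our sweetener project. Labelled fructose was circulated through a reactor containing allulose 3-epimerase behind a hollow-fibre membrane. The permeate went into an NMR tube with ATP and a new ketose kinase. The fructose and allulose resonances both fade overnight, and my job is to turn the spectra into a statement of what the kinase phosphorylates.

Fading resonances cannot tell me which route a sugar took. If a little epimerase crossed the fibres, allulose could disappear by becoming fructose, even with a kinase that uses only fructose.

I will assign the growing signals first, looking for an allulose phosphate as well as a fructose phosphate. I also need an overnight tube of permeate plus fresh fructose, without kinase, since permeate already at equilibrium would reveal nothing. If allulose increases, I must remove the activity differently and check again. Each sugar counts only when its product forms with interconversion excluded.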